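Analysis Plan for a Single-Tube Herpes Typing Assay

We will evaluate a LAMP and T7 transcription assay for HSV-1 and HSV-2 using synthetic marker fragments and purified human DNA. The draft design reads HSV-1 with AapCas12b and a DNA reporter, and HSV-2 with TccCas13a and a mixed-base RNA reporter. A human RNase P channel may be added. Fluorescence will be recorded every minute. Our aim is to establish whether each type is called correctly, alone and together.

Activated AapCas12b can cleave mixed-base RNA reporters as well as DNA, while leaving poly(U) intact. Taking each color at face value could thus turn HSV-1 into a dual positive, even with clean no-template controls, where Cas12b is inactive. Published experience is mixed, so our own check will decide the design.

Our primary check will be the intended mixture with abundant HSV-1 target only, comparing its RNA channel with a no-target reaction. We will also cross every activated enzyme with every reporter at 56 °C, each with a matched blank. Cas12b reactions will contain about 100 nM enzyme and guide, abundant target and 1 µM reporter in amplification buffer.

If there is no crosstalk, HSV-2 will remain with TccCas13a. If there is, HSV-1 will use AapCas12b with poly(T) DNA, and HSV-2 will move to HheCas13a with poly(U). Since HheCas13a does not work in every single-tube assay, we will commit only after primer and guide screening yields a usable one-pot signal.

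Wherever Cas12b lights the mixed-base channel, TccCas13a will be restricted to the RNase P control. HSV-1 detection will then itself establish sample validity, and three dark channels will be scored invalid. Should TccCas13a's modest cleavage of poly(U) raise the HSV-2 channel, we will reduce that reporter's concentration.

Combined reactions will initially run for 60 minutes at 56 °C with each enzyme–guide complex at 80 nM and DNA reporter at 4 µM. Where used, poly(U) will be at 1 µM and mixed-base reporter at 2 µM.

The validation panel will cover no target, each single target and every combination. We will subtract no-target fluorescence and divide by the largest corrected value in each channel. The assay passes only if abundant HSV-1 alone leaves HSV-2 at baseline. Stray signal there that depends on activated Cas12b and remains without Cas13a will prompt a reporter change.

Because the three-channel arrangement has had little testing, any new temperature, buffer or Cas12 enzyme will trigger another reporter screen. Crude specimens and scarce HSV-2 against a large HSV-1 excess will be validated separately.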